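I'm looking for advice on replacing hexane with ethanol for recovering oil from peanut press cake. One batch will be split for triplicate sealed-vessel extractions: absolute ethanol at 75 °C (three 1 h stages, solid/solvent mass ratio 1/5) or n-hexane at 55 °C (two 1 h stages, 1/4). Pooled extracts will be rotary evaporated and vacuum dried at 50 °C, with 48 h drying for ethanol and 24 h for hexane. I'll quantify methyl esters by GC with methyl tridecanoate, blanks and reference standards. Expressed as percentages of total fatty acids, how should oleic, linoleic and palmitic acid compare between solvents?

Peanut oil is overwhelmingly triacylglycerol, with oleic, linoleic and palmitic acids mixed among molecules of very similar size and solubility. Hexane dissolves these readily. Absolute ethanol is a poorer oil solvent when cold, but at 75 °C, three stages at 1/5 should recover most of the oil, leaving little room for fractionation. Evaporating the whole pooled extract also retains any oil that separates on cooling.

Could hot ethanol shift the profile by extracting different lipids or damaging linoleic acid? It does recover more phospholipid, but that supplies only a small share of the fatty acids, and largely the same ones. As a rough illustration, if polar lipids contributed 5% of the fatty acids and were ten points richer in palmitic acid, the total would move by half a point. Three hours at 75 °C in sealed vessels, followed by drying under vacuum at 50 °C, is too mild to destroy an appreciable fraction of the linoleic acid. Sugars extracted by ethanol can raise the crude extract mass, but they do not enter a percentage of total fatty acids.

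You should therefore find essentially the same profile with both solvents, probably within about one percentage point for each acid. For a conventional cultivar, expect roughly 40 to 55% oleic, 25 to 35% linoleic and 10 to 13% palmitic acid. A high-oleic cake would give nearer 80%, 3 to 5% and 6%, again matching between ethanol and hexane.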